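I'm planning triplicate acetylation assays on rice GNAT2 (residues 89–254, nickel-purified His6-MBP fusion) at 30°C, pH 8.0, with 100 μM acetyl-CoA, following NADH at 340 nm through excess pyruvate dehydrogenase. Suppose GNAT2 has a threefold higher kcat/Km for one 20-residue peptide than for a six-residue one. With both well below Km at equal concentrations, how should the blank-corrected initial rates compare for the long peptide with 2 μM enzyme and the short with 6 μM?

Let's start with the rate law. Well below Km, the rate is kcat/Km multiplied by the enzyme and peptide concentrations. The long peptide gives us 3 × 2 and the short one gives us 1 × 6, so we need to check whether the assay would disturb that equality.

The pyruvate dehydrogenase method was established with soluble, purified histone acetyltransferases acting on peptides. It relies on the enzyme releasing free CoA with each transfer, on the mixture staying clear at 340 nm, and on little else making CoA or consuming NADH. Our plant enzyme uses the same transfer chemistry, and a purified, soluble MBP fusion at pH 8.0 should meet those needs. The coupling enzyme is in excess and regenerates acetyl-CoA, so both reactions see essentially the same 100 μM.

We might worry that the fusion acetylates itself or hydrolyses acetyl-CoA, since that background would be about three times larger at 6 μM. A no-peptide blank at each enzyme concentration removes it. Even with a shared blank, the background would have to be an appreciable fraction of the peptide-dependent rate to matter, and nothing here suggests that it is.

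We also need activity to scale with enzyme concentration. A truncated protein on MBP may be only partly active, but the active fraction cancels when we use one preparation. To break the proportionality, we would need a substantial change in aggregation between 2 and 6 μM, or enough binding to deplete the free peptide. We have no sign of the former, and the latter is minor as long as the enzyme is also well below the peptide's Km.

So we expect the blank-corrected initial rates to be about equal, with a long-to-short ratio near 1. Threefold more enzyme offsets the short peptide's threefold lower efficiency, although the rate per micromolar enzyme remains three times higher for the long peptide.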